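After its learned connection strengths are shuffled, a simulated neural network can perform worse than before training. Wiring seems essential, yet a random network with matched excitation and inhibition can recover nearly the whole gain. Shuffling probably destabilises activity too. A control that breaks something extra exaggerates whatever it was built to test.

**Exercise**

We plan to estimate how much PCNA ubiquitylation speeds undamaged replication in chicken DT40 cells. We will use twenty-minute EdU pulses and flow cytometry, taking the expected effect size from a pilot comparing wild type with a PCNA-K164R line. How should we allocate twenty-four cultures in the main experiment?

**Solution**

The effect size comes from altering the machinery itself, which can disable more than the target. Like shuffling, K164R removes the feature of interest but may also unsettle the system beneath it. Extra replicates would then sharpen an overestimate.

In fission yeast, K164R probably compromises PCNA itself. Its bulk slowing isn't reproduced by deleting the ubiquitin ligase Rad18, nor its lower bound Polε by deleting Rad18 or the SUMO ligase Pli1. Results elsewhere are mixed, so check this in DT40.

Give six cultures each to wild type, a RAD18 knockout, K164R and the double, measuring residual ubiquitylation in denaturing extracts. Count defects shared by both singles and no worse in the double, but if the knockout retains some ubiquitylation, as it can in DT40, treat K164R's extra defects as unresolved. Reserve cells for the finer changes seen in yeast: late-region delay, less loaded PCNA and more single-stranded gaps.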